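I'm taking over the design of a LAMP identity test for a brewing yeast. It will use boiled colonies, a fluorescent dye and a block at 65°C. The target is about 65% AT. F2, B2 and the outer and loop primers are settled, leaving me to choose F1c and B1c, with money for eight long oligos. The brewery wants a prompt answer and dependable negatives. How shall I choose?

I could extend each segment until the calculator says 65°C. But the calculator imagines two molecules that must find one another, whereas these segments snap back onto their own strands. It probably undersells any pairing held together that way. Chasing its number would add sequence that may do little except tangle with other primers.

With so much AT, I'd be adding a lot. The resulting FIP and BIP might be slow, or amplify unaided and pass the wrong yeast as ours.

The useful range is something I have to take from LAMP experience: stems of about 12-17 nt, at Tm roughly 45-58°C and sometimes near 40°C, often beat the customary 20-22 nt. That rests on few primer sets, so for yeast lysate I'll treat it as a lead to test.

Eight oligos give me four pairs. I'll shorten F1c and B1c in step from their 5′ ends, to nearest-neighbor Tm values near 57, 52, 47 and 40°C, calculated for the stems alone. Ordinarily that means about 17, 15-16, 14 and 12 nt, but mine will need some extra bases. After checking the complete primers for dimers, I'll run every pair for 90 minutes with replicate positives and no-template controls. The fastest of the cleanest goes on to about 20 negatives and a dilution series in lysate.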